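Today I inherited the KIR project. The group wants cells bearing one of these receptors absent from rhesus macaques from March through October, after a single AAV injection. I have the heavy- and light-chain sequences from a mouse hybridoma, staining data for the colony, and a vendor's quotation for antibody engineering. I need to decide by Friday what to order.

My instinct is to graft the frameworks, but that comes from heavily mutated HIV antibodies, whose rejection may exaggerate my risk. Untouched mouse variable domains can deplete for months. I'll put ours on rhesus IgG1-LS, include three miR-142 target sites, and pilot intramuscular AAV9 without immunosuppressants. That avoids risking affinity or drugging the lymphocytes we study. The precedent is slim, so I'll monitor throughout and reconsider if anti-drug antibodies rise while our antibody crashes and the cells come back.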